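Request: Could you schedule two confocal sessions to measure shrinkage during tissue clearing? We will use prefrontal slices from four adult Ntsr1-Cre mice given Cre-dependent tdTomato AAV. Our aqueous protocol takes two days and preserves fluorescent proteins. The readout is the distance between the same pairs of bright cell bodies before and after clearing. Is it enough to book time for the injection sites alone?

Reply: Quenching is the usual concern with clearing, but your protocol preserves the signal. You are also using a layer driver outside the cortex where it was characterized, which can change the cell types it marks. Prefrontal results for Ntsr1-Cre vary between labs, from sparse layer 5a cells projecting to accumbens to mainly layer 6 cells projecting to thalamus. Anyone tracing those pathways should confirm the line, counterstain the layers and image both targets.

To mislead you, however, that variation needs a conclusion that depends on cell identity. Your cells are just landmarks, and each pair is compared with itself. They move with the tissue wherever their axons go. Book the injection sites alone, two days apart, and divide each final distance by its starting value.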